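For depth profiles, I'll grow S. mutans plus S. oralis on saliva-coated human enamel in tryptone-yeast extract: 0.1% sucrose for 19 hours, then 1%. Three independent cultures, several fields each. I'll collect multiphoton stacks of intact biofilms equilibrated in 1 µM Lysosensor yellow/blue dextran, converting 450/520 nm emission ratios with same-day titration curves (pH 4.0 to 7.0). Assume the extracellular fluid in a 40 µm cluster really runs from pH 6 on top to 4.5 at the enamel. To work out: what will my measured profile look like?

Let's set the size of the real signal beside the things that could distort it. We have a drop of 1.5 pH units over 40 µm, which should change the blue-to-yellow ratio severalfold. Our axial resolution is roughly 1 to 2 µm, so each slice spans less than 0.1 unit. Taking a ratio also cancels uneven dye concentration, provided there is enough signal.

First we ask whether the probe runs out of range. Its transition lies roughly around pH 4.5 to 5, so the base of the cluster is well placed. By pH 6 the curve is flattening. Our titration accounts for that shape, so we expect noisier values at the top without a large systematic shift.

Next, blue light scatters more than yellow on its way out. If we take a rough attenuation length of 100 µm and a 25% difference between channels, 40 µm lowers the ratio by about 10%. That makes the base look too acidic by something like 0.1 unit, and wide-area multiphoton detection recovers much of the scattered light anyway. We would need a severalfold differential loss to rival the gradient.

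Finally, enamel autofluoresces in the blue-green, which could compete with 1 µM dye and make the bottom look less acidic. However, excitation is confined to the focus, so this should affect only the last few micrometres, over which the true pH changes by about 0.1 unit. A dye-free stack will show us which slices to discard.

We should therefore measure a profile close to the real one, falling from about pH 6 on top to about 4.5 just above the enamel. Errors should be roughly 0.1 to 0.3 unit, with more scatter at the top and possibly a small false upturn in slices that include the enamel itself.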